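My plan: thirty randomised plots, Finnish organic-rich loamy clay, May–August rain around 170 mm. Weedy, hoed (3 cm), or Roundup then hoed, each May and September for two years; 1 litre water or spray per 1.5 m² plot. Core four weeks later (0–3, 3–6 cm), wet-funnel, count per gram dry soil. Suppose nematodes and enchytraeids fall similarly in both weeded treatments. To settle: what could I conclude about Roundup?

Hoed versus weedy measures the effect of disturbing the soil and removing plants. Roundup plus hoeing versus hoeing alone measures what the herbicide adds.

Could moisture mislead me? Both animal groups are sensitive to drying, and bare, hoed soil may dry faster at the surface. To distort the Roundup comparison, though, moisture would have to differ between the two weeded treatments. Both are cleared, hoed to the same depth and exposed to the same rain. The applied liquid is matched and amounts to only about 0.7 mm, against 170 mm of summer rainfall. Any drying is therefore part of the shared weeding effect, and counting per gram of dry soil keeps water weight out of the denominator.

Hoeing alone reproduces the decline, plausibly through disturbance and loss of living roots and cover. I could conclude that Roundup, at this dose and followed by hoeing, caused no detectable additional reduction in nematode or enchytraeid numbers in the top 6 cm, four weeks after treatment, over two years.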